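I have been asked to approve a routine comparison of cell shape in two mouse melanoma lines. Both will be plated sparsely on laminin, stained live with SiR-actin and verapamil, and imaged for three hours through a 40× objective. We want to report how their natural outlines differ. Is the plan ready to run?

Both lines get the same treatment, but it acts on the very scaffold that gives them their shape. An aid to measurement can push unlike samples into a similar state without killing either. Electrically pacing cultured heart cells, for instance, equalises their rate but can hide genetic differences in the duration of each electrical beat.

Here the stain could be doing the pacing. If both lines bleb, their outlines may converge, and if only one does, I may report dye sensitivity as natural shape. For melanoma cells this is only a suspicion, but I want it tested first.

In HeLa cells, this combination can cause blebbing within an hour, and 100 nM SiR-actin alone can cause blebs and aggregates over six hours, probably by stabilising filaments. I will propose the weaker-binding SiR-XActin at 0.5–1 µM, added two hours early and left in, without verapamil. A five-hour pilot should show each line matching its solvent-only control for circularity and blebbing in transmitted light before I approve the run.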